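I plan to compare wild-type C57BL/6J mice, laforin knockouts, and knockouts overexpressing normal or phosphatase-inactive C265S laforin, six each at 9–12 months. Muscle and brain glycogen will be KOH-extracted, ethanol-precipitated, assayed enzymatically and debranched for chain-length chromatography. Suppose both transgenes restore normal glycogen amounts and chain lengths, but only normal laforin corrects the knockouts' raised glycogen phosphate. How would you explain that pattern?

Let's put three readouts on the board: glycogen amount, chain length and phosphate. The knockout has all three wrong, normal laforin fixes all three, and C265S fixes the first two. So we have separated excess phosphate from abnormal glycogen structure and accumulation.

Could C265S retain enough activity to rescue when overexpressed? It lacks the catalytic cysteine, and we have an internal check, because glycogen phosphate stays high. Residual activity would have to remove a small, critical pool of phosphate while leaving the bulk untouched, which is a strained explanation for this mutation.

Could we be seeing a peculiarity of the transgenic line? An insertion or background effect would have to correct both amount and chain length, in both muscle and brain, mimicking normal laforin in everything except the very activity we mutated. That is much less likely than rescue by the protein itself. Expression level deserves a little more weight, since abundant C265S might compensate for weaker binding or stability. That limits what we can say about the mutant at native levels, but however much protein is present, we still have glycogen with high phosphate and normal chains.

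What can the mutant still do? It retains its carbohydrate-binding domain and can associate with the ubiquitin ligase malin. We can therefore picture it bringing malin to glycogen and restraining chain elongation relative to branching, or helping clear abnormal molecules before they precipitate.

We would explain the pattern as two separable functions of laforin. Its catalytic activity keeps glycogen phosphate low, while a non-catalytic function, most likely through malin, maintains normal chain lengths and prevents accumulation. In these mice, phosphatase activity is dispensable for that rescue, and raised phosphate alone is insufficient to cause the abnormal glycogen. Malin's involvement remains our inference, since these measurements don't test it directly.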